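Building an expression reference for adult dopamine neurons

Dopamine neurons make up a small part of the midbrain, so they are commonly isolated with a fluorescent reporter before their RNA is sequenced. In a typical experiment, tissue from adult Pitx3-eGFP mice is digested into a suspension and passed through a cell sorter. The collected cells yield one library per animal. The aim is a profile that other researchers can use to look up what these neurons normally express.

A bulk library cannot be cleaned of unwanted cells afterwards, and this reporter admits many. Besides classical dopamine neurons, it labels a mainly medial population low in the dopamine transporter Dat (Slc6a3). About half of these express some Th, while the others appear glutamatergic or GABAergic. Isolation can expand the Dat-low share from near one tenth to more than one half, leaving a quarter or more of the pool non-dopaminergic. Poor survival of long-projecting neurons is the likely, though unproven, explanation.

Of the following steps, the third and fifth matter most.

1. Specify the population. Disclose that choosing Dat-high neurons sacrifices Th-positive, Dat-low subtypes.

2. Establish a tissue baseline. Tally reporter, TH and Slc6a3 overlap in sections from mice of the same age, covering the whole midbrain and its midline.

3. Demand two marks of identity. After scatter, singlet and live nucleated cell gates, require GFP together with a Dat-Cre-driven red reporter. Where only GFP is available, sequence index-sorted single cells and total the counts per animal from clusters positive for Th, Slc18a2 and Slc6a3, holding Dat-low clusters aside. A brightness threshold is acceptable only when index data validate it. An unrefined green pool should be called Pitx3-expressing neurons.

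4. Validate the sort one cell at a time, because even mixed pools show strong Th enrichment. Unwanted cells lack Th and express Nxph4 with Slc17a6, or Gad2 with Slc32a1. Those markers do not disqualify Th-positive cells.

5. Calculate each group's relative recovery, [s/(1−s)]/[t/(1−t)], from its sorted fraction s and tissue fraction t. A value of one means proportional recovery. Report abundances from tissue, and use them as subtype weights when the reference must be representative. Severe losses may justify sequencing nuclei, followed by the same check.

The rough proportions above rest on limited evidence and may differ in embryos or with other reporters or digestion methods. They should never replace local measurements.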